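At least one ELISA made for human gastrin, and previously used on mouse serum, reportedly fails to distinguish mice known to have high gastrin from their controls. It is tempting to take earlier use in mice as validation and read "no difference" as normal gastrin. Doing so risks missing a real rise and wrongly dismissing a defect in acid secretion.

**What should I do by default?**

Before trusting a null result, run serum from known high-gastrin mice and their controls in the same assay. Kcnq1 knockouts, which cannot secrete gastric acid and have raised fasting gastrin, are one suitable positive control. Recovery of added gastrin does not by itself show that a kit detects the mouse's own hormone.

Treat all samples alike. One workable recipe, not known to be better than others, is to fast mice overnight, put blood on ice immediately, separate the serum cold and freeze it at once at −80 °C.

**Why would a rise be missed?**

One unproven possibility is that the kit is not sensitive or specific enough for gastrin in mouse serum. Alternatively, feeding or gastrin degradation during handling could narrow the difference between groups. Positive controls collected in the same way as your experimental samples help in either case.

**How do I check my kit?**

Run fasted, cold-handled serum from about four high-gastrin mice and four age-matched controls, reserving aliquots. Include twofold dilutions of one high serum down to the normal range. If the groups separate by roughly the expected amount and the twofold steps are resolved, keep the kit. Otherwise, treat its null results as uninformative and test the aliquots with a mouse-validated assay, reviewing handling, fasting and the control animals if that also fails.

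**Which assay can detect a rise?**

A mouse-validated radioimmunoassay is a workable choice if you have radioisotope facilities, though its superiority on identical samples is unproven. At least one detects the rise in Kcnq1 knockouts that the ELISA reportedly misses. It also detects fasting gastrin at nearly double the wild-type level in roughly nine-month-old mice lacking carbonic anhydrase IX.

**Does every null result mean the assay failed?**

No. At one month of age, mice lacking carbonic anhydrase IX show no rise even by radioimmunoassay. The reported failure also concerns only one kit, and whether other human or mouse ELISAs share it is unproven, so give them the same controls. Keep a kit that passes the check, but trust its null results only for samples collected like the controls. Switch if another assay separates controls that yours cannot.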